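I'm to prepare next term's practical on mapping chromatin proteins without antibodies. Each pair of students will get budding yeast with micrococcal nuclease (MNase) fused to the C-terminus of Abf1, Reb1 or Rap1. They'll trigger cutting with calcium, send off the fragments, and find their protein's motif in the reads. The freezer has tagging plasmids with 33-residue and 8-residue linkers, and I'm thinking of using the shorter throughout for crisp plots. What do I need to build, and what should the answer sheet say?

The whole exercise needs fusions that cut, so the linker comes first. Abf1 and Reb1 would be fine with 8 residues, but their patterns stay essentially the same, so I can't promise crisper plots. Rap1 is the trouble. It cuts strongly with 33 residues, whereas bench experience says to expect no detectable cleavage with 8, for reasons nobody has pinned down. Those students could finish the course with no motif to find.

If I ever want the short linker on some further protein, I'll first run DNA from sequence-verified long-linker, short-linker and free nuclear MNase strains on a gel, sampled before and 2.5 minutes after calcium. Only a fusion that smears more than free MNase gets used.

For this class, I'll build all three with the 33-residue linker, triple FLAG tag included, and add a free MNase strain expressed at least as highly. Students will sample at about 30–40 seconds, since signal over background drops later. On the answer sheet, I'll put three peaks at strong Rap1 motifs, one central and one on each flank.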